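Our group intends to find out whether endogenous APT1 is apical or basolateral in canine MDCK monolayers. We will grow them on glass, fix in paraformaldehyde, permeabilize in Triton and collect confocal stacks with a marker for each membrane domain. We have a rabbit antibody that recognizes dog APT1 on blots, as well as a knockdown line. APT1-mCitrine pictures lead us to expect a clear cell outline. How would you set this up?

Ordinary immunostaining can overlook APT1 in human cell lines, where SDS and heat retrieval shows it chiefly at mitochondria and the Golgi and surface pattern comes from the mCitrine tag. Labs' findings differ, so check your dog cells before assuming an outline.

Fix and quench parental and knockdown monolayers, and give one pair your Triton treatment. Immerse another pair in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes (room temperature is the first thing to try), then hold them under buffer at 95°C for 5 minutes. Wash, block overnight in 0.5% BSA in PBS, and stain for APT1 with a mitochondrial antibody from another host.

Triton is adequate if its signal is lost in the knockdown. Choose retrieval if only its signal is lost. If both are specific but disagree, fractionate, and if neither is, confirm expression and depletion by blot and replace the antibody.

Score the specific signal against mitochondria as well as both membrane domains, and assign polarity only to signal that lies at the surface.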